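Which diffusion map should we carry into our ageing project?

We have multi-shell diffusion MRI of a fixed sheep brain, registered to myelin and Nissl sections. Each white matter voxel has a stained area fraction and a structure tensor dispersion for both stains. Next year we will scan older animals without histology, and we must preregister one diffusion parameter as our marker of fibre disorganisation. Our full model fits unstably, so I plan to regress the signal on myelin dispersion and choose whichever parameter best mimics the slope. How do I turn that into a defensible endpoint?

Put all four stain metrics, centred, into one regression with an intercept before choosing anything. Disordered white matter tends to hold less myelin, so a slope on dispersion alone includes density loss. Both reduce anisotropy, and only a small shift in the spherical mean tells them apart. Your plan could confidently select extra-axonal fraction, leaving you with a packing marker preregistered as disorganisation.

Use each shell's l=0 and l=2 invariants as responses. Multiply the adjusted dispersion slopes by that metric's 0.1th to 99.9th percentile range to get Δy, and bootstrap voxels for its covariance C.

Next, simulate about 20,000 plausible parameter sets, perturbing each parameter and swapping fractions in pairs. Learn each signal derivative's mean μ and covariance Σ as functions of baseline signal, and evaluate them at your intercept. Score Δy ~ N(aμ, a²Σ + C), integrate over positive and negative a, and normalise across candidates.

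Preregister the winner only if its predicted pattern matches yours, since even a poor match can score highly. Evidence for this approach is limited, so confirm your choice in another brain.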